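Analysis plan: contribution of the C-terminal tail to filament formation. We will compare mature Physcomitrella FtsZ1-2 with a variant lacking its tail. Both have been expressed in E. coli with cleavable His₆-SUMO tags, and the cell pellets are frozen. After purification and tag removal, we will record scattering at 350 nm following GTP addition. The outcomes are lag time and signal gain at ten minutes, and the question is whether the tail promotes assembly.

A quick comparison in standard neutral FtsZ buffer could score the less soluble protein as the better assembler. Moss FtsZ1-2 aggregates at that pH, aggregates scatter light, and raising KCl causes further precipitation.

We will therefore keep both preparations alkaline from lysis onward, beginning in glycine at pH 9.5. Only traces collected in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol will enter the analysis. The pH will be set with KOH because sodium inhibits activity. Reactions will contain 7.5 µM protein and 5 mM GTP at 25 °C.

Support for this recipe is limited and does not extend to the deletion. We will first centrifuge a small sample of each protein in assay buffer and measure what remains dissolved. If the variant precipitates, we will report a solubility defect and leave its assembly unscored.

Each trace will be corrected against a matched sample without GTP. Differences will be attributed to assembly only if electron microscopy shows GTP-dependent filaments, with straight bundles expected for the intact protein. Conclusions will apply to pH 10.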